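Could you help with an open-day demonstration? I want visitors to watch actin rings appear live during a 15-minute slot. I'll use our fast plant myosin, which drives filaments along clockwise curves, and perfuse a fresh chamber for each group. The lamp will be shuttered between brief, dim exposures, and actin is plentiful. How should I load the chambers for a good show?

Most people would worry about bleaching, but dim exposures and fresh chambers should take care of it. I'd think harder about having an ingredient in unlimited supply. Past a certain point, more input often strengthens a rival process at the product's expense. Microbes engineered to make an alcohol can yield more with a slower enzyme, possibly because the fast one floods them with a harmful intermediate.

Your rival process is streaming. Filaments set off along the perfusion direction and must peel away to make rings, and crowding seems to keep them in line. With a lavish coating, scattered rings might take half an hour, by which time your visitors will have left.

Aim for about 15 filaments/µm², near where collective motion begins. Heavier loading gives fewer, later rings even with room left on the surface. Try 2.4 µM unlabelled filamentous actin plus a trace of labelled filaments, bind without ATP, and wash. Add ATP as the group sits down. Rings should start within about two minutes and mature by ten.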